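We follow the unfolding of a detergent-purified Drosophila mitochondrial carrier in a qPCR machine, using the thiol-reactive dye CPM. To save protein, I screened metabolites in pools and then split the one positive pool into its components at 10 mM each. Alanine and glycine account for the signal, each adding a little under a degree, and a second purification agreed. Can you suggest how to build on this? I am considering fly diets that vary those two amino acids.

Hold off on the diets until you have put other carriers in that machine. CPM reports unfolding, so it will register general stabilization just as a label-free instrument would. As little as 10 mM glycine or alanine can give half a degree to a degree on carriers that transport neither. A repeatable pair of similar hits among negative pools therefore does not establish recognition.

Obtain several carriers with unrelated substrates, such as those for ADP/ATP, phosphate and oxoglutarate, and check that each gives a clear CPM transition. Melt them beside yours with each amino acid at 0, 10 and 50 mM, matching dye, buffer, detergent and lipid. Subtract each protein's own zero-addition Tm, and estimate errors across separate purifications. Evidence for this effect covers few carriers, so you need its size in your assay.

If the others shift comparably at the same dose, record no convincing candidate and prepare new pools. If yours responds alone or much more strongly, try liposome transport, turning to fly genetics or metabolomics if the protein will not reconstitute.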